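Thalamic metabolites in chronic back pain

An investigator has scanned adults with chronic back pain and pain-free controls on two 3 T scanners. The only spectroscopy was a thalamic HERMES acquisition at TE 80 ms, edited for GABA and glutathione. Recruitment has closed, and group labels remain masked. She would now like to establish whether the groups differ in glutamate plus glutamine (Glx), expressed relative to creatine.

The analysis should be declared exploratory, with the GABA difference spectrum prespecified and the sum spectrum reserved for a sensitivity analysis. The two estimates must never be pooled.

Although the sum avoids subtraction, both spectra use all transients. In the adult thalamus, expect a between-subject coefficient of variation (SD/mean) of roughly 40–70% for sum Glx and 30–40% for difference Glx. Sum Glx may also depend on linewidth, allowing unequal spectral quality to resemble a disease effect.

This pattern is not consistent across laboratories and must be checked. Before unmasking, calculate each estimate's coefficient of variation and correlation with linewidth on each scanner. Inspect frequency drift, which alters Glx co-editing in the difference spectrum. Then compare spectral quality between groups, and model Glx with group, linewidth and scanner as predictors.

Lower variability does not establish accuracy. Neither estimate dependably preserves the participant ranking given by short-TE PRESS, and neither rescaling nor tissue correction reliably restores agreement. A confirmatory study should therefore acquire short-TE PRESS in the same voxel as its primary measure.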